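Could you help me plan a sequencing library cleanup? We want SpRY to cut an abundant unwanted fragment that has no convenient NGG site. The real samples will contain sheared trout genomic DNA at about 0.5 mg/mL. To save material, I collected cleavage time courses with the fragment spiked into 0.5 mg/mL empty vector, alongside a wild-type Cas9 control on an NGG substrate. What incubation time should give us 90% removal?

Your vector curves cannot set that time. Weight for weight, sheared genomic DNA can inhibit much more strongly, leaving SpRY without detectable product and wild-type at an early, low plateau.

Test trout DNA itself, since its potency may differ. Premix the fragment with 0, 0.01, 0.05, 0.2 and 0.5 mg/mL, add enzyme, and sample from seconds to two hours. Fit the fraction of all target cut to Y = A(1 − exp(−kt)), leaving A free. Only when A exceeds 0.9 can you use t = −ln(1 − 0.9/A)/k. Otherwise, dilute the DNA before trying longer incubations.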